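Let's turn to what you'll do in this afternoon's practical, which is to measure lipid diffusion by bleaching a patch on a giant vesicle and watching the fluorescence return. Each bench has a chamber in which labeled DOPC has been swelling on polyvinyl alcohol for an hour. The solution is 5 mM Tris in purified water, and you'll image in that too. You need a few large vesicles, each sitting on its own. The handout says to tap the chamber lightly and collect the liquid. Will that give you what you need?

Yes, it should, and I want you to know why. Whenever you take vesicles off this polymer, ask what they grew in.

Had we used PBS, or another buffer with roughly 150 millimolar sodium chloride, you would have a carpet of domes stuck to the film. Knock those loose and they come away in bunches, ring pressed against ring. That is when you put down very little lipid and coax the vesicles off by pipetting gently just over the surface.

But what is on your bench? It's five millimolar Tris, with no sodium chloride added. With so little salt, DOPC rounds up into closed spheres that are already separate from one another. All they need is a nudge.

So follow the handout and tap lightly. Give your viewing chamber five minutes with beta-casein at three milligrams per milliliter, because vesicles can burst on bare glass, and bring the sample over with a cut tip. Then find a clean, solitary vesicle a few tens of micrometers across, and bleach your patch.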